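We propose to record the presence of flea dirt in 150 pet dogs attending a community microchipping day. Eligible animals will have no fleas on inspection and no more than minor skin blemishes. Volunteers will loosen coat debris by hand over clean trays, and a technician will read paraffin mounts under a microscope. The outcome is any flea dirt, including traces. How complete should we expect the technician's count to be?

Each reading arises from a small amount of loosened debris and from the whole procedure used to examine it, including the liquid, area read and definition of a positive. For these brushings, the wet blotting paper procedure yields more positives, mainly among light samples. If 30 dogs were positive by either test on halves, we would expect about 15 by microscopy and 27 by paper.

Samples will accordingly be cleared of hair and bloody crusts, halved and read blind. One portion will be scanned in paraffin at ×40. The other, on folded white blotting paper (37 × 100 mm), will receive three drops of sterile water and dry for ten minutes.

Because some reddish halos might be crust blood, we will mark particles at ×40 before wetting. Halos will be classed as dirt (dark red, round or comma-shaped particles), false (crusts) or inconclusive (unmarked spots). Paper-only positives will prompt a skin examination.

We will not claim that splitting outperforms a whole-sample test. Provided the extras are dirt, we will begin by counting either positive.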